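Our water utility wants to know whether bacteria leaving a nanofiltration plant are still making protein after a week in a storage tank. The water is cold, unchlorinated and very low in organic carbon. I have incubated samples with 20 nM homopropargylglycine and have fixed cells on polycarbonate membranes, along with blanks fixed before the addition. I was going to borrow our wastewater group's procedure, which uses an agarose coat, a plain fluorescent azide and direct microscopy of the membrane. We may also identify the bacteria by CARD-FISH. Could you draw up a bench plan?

The wastewater procedure suits bright, well-fed cells. Yours will probably be faint, and it could make a living population look inactive. Build the plan around three changes: use picolyl azide, click before embedding, and view the cells on glass. Plain azide may reveal only half as many weakly active cells, an early agarose coat raises background about twofold, and leaving the membrane behind lowers it about threefold.

1. Slice uncoated sample and blank membranes into wedges. Permeabilising enzymes are probably unnecessary for the dye reaction.
2. Prepare copper click mixture just before use, including 5–10 µM Alexa Fluor 488 picolyl azide. Its copper-chelating group makes the reaction more efficient. Leave each wedge in 300 µl for 30 minutes at room temperature, away from light.
3. Remove free dye with three washes in ultrapure water, about 20 ml each. Dry for 10 minutes at 37 °C.
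4. Wedges destined for identification can now go into 0.1% low-melting agarose, then through permeabilisation and hybridisation.
5. Coat slides thinly with 3% gelatine and place the wedges on them with the bacteria underneath. When they are dry, strip off the membranes. This works for embedded wedges too.
6. Count the transferred cells against the starting density and search the membranes for leftovers. Fragments can boost apparent totals by 10–20% and disguise losses.
7. Image a minimum of 800 DAPI-positive cells in each replicate. Try a two-second exposure, adjust if it saturates, and then hold it constant.
8. Set the green threshold so that less than 2% of blank cells qualify, and count only signals that match a DAPI cell. Express each cell's activity as mean grey value × signal area / hours incubated.

This advice rests on a small amount of seawater work with kit chemistry, and it does not validate the combination with CARD-FISH. Begin with one tank sample, run the borrowed procedure beside it, and check cell numbers and fluorescence before and after hybridisation.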